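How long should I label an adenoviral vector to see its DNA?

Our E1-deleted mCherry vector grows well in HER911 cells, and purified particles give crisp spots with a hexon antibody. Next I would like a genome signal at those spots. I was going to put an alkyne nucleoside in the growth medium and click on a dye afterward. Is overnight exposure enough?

Genome spots appear only if producer cells activate the analog and it enters DNA before packaging. In HER911, the standard alkyne, ethynyl-deoxycytidine (EdC), gives no useful viral labeling, so longer exposure is unlikely to rescue it.

Feed 50 µM 5-vinyl-2′-deoxyuridine instead, starting 4 hours after infection and continuing through harvest. Incubate fixed, quenched particles for 4 hours at 37°C in PBS containing fresh 50 µM acridine orange–6-methyl-tetrazine. You need this intercalating probe because ordinary tetrazines react too poorly. Before scaling up, confirm that replication compartments in your HER911 cells stain above a no-analog control.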